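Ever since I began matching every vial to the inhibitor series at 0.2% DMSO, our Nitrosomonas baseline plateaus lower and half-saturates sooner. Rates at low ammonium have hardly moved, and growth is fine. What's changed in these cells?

Probably nothing lasting has changed. The likeliest cause is the DMSO, about 28 mM at 0.2%. Even 0.1% can lower both apparent Km and Vmax in Nitrosomonas, though the effect varies and may not appear in every setup, so check yours. The pattern resembles uncompetitive inhibition: with Vmax/Km preserved, low-ammonium rates barely move, and the curve half-saturates sooner without the cells getting better at scavenging ammonia. Growth can look fine if maximum oxidation rate isn't limiting it.

I would consider these causes, in order:

1. DMSO is restraining ammonia oxidation or its electron supply, though whole-cell kinetics can't identify the target. Use more concentrated inhibitor stocks to reduce the solvent.
2. The fastest vials are running short of oxygen or acidifying, especially if fill volume or mixing also changed. Halve the cell density and use early rates. A higher plateau per cell points here.
3. The DMSO is contaminated. Compare it with a fresh, high-purity bottle.

To tell them apart, split each of about four independent washed cultures across 0, 0.05, 0.1 and 0.2% DMSO and run full ammonium curves, adding the half-density and fresh-bottle comparisons. Compare Km and Vmax separately, since their ratio can hide the effect. Then wash and retest some exposed cells. A dose-dependent drop that washes out confirms a reversible solvent effect.

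Dissolve compounds directly in medium where possible. Otherwise, keep DMSO minimal and equal across doses, with both solvent-only and solvent-free controls. If you need 0.2%, report those constants as specific to that DMSO level, and measure the strain's own kinetics without solvent.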